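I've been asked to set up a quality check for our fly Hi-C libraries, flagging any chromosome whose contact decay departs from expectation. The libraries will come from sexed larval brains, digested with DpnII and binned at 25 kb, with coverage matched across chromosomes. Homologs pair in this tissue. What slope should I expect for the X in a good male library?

My expectations come from objects that lie against a partner, and I'm applying them to one that lies alone. A partner contributes signal, but it can also restrain whatever it touches. Take it away and the remainder may change shape, which no subtraction will capture.

Here the partner is the second X. Contacts between homologs make up more of the signal at longer separations, so deducting them would have me expect a steeper curve. The male X actually goes the other way, with a log-log slope about 0.1 less negative than the autosomes over roughly 50–400 kb. My check would reject good libraries.

Higher activity probably explains some of that, but simulated chromosomes decay more slowly on losing pairing even with chromatin states fixed. The lone fibre is probably more flexible, making relatively more distant contacts. Matching coverage leaves this in place, so the single X needs its own reference. I'll downsample raw cis counts, balance each chromosome without its first two diagonals, and fit median contacts over 50–375 kb. I'll expect the shallower slope, and set its acceptable range from replicate male libraries.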